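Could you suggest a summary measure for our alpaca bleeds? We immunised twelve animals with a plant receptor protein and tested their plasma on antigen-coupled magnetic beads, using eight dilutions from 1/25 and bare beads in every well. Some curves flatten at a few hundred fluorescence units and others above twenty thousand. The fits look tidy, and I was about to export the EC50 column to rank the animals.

Rank them with a measure that keeps those height differences. Subtract the bare-bead readings, then calculate the area under signal versus log dilution over an identical range for all twelve alpacas. Do not normalise to individual maxima or force a common top.

A flat response can still reflect antibody level. EC50 ignores its height, so your dimmest animal could outrank your brightest.

For future bleeds, log(antigen / bare-bead signal) at 1/100 may suffice. Evidence across species is limited, so verify both rankings with an independent quantitative assay.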